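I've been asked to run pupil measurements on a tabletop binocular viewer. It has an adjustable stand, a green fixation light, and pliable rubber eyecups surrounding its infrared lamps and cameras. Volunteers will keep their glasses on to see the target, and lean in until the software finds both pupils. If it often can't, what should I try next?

I notice that something hard will be pressed into something floppy, right beside the lighting. Soft surrounds buckle under pressure, and can shade a detector's lamps while leaving the central view open.

So frames might tuck these eyecups inward, and I'd dismiss measurable volunteers who assure me that they can see the target. I don't know that this viewer does it. My reason for suspecting it is the Vive Pro Eye, where glasses can fold rubber flaps over the illuminators, probably defeating calibration. Turning those flaps down and warming the headset against fog generally gets wearers through, though with worse accuracy and precision.

Before replacing anyone, then, I'll watch the cups as the person leans in, roll them away from the lamps, check for mist, and retry with the same glasses. If the rubber is responsible, detection should return, and I'll make that part of every seating.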